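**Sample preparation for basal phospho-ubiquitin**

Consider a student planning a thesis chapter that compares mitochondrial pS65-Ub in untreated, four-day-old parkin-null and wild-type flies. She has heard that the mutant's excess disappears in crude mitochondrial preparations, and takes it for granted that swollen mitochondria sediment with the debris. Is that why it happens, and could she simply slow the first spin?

The effect is better established than its cause. Untreated parkin nulls contain abundant pS65-Ub, readily seen in whole-animal lysate, while their crude mitochondrial fractions show no substantial increase over wild type by immunoblot or mass spectrometry.

The student's explanation is a reasonable hypothesis. In mutant flight muscle, the mark lies on disrupted and often greatly enlarged mitochondria and spares the more intact ones. Such organelles could well end up in a discarded fraction. The same result would follow, however, if they reached the final pellet but shed the mark on the way, in which case a slower spin would be unlikely to help. She should use a procedure that works on either account.

1. Prepare RIPA buffer from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Chill it and add protease and phosphatase inhibitors.
2. Place 5–20 flies in 180 µL. Alongside mutants and wild types, process Pink1 nulls to confirm the identity of the signal.
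3. Homogenise with 1.4 mm ceramic beads in three 10-second bursts, cooling between bursts, and leave on ice for 10 minutes.
4. Centrifuge at 21,000 × g for 5 minutes. Transfer the supernatant and centrifuge it for 10 minutes more.
5. Measure the protein and blot 30 µg per lane.

Lysate does not show where the mark resides. Immunostaining of flight muscle supplies that information without extraction.

Any fractionation, including one with a gentler first spin, must be validated before use. Split a batch of each untreated genotype between direct lysis and enrichment, load equal protein on one membrane, and examine one exposure. Accept the fractions only if they preserve the mutant's excess over wild type.

For this chapter, the student should quantify pS65-Ub in whole lysate and demonstrate its mitochondrial location by staining.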